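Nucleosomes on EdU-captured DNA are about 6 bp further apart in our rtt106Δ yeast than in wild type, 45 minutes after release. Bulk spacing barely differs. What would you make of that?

My best guess is that reduced H3-H4 deposition leaves fewer, more widely spaced nucleosomes on new DNA, which maturation later corrects. That fits Rtt106's role and the near-normal bulk spacing. I'd check three things:

1. Compare replication timing by flow cytometry and EdU coverage, because the mutant's labelled DNA may be younger or from different regions. Recalculate spacing over the same genes. EdU itself can activate the checkpoint and impede S phase in cac1Δ. That may not apply to rtt106Δ, so compare progression and Rad53 phosphorylation in both strains with and without EdU.
2. Match MNase digestion using fragment lengths, and compare each capture with its own input.
3. Confirm across biological replicates that the shift accumulates from the +1 to the +4 nucleosome, as a true spacing change should.

If it holds, do a short EdU pulse with thymidine chases of 0, 10, 20 and 40 minutes. Convergence on wild-type spacing would support delayed maturation. If EdU stresses the mutant, follow both strains by heavy-to-light isotope shift and CsCl gradients instead, leaving DNA chemistry unchanged.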